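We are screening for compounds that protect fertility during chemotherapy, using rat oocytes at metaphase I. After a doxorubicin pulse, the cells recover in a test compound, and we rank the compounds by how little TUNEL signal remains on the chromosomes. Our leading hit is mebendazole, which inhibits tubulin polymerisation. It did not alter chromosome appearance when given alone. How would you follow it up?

Calling this protection could promote a compound that merely conceals breaks. Damaged mouse oocytes recovering in nocodazole develop disorganised bivalents that label poorly despite lasting damage. Whether mebendazole does this in rats needs testing, and giving it alone cannot tell you, because the effect requires both injury and spindle loss.

Examine bivalent shape in cells that recovered in mebendazole after doxorubicin, and compare their comets with those after vehicle recovery. Misshapen chromosomes with persistent tails indicate missed damage. Advance the hit only if comets confirm the benefit.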